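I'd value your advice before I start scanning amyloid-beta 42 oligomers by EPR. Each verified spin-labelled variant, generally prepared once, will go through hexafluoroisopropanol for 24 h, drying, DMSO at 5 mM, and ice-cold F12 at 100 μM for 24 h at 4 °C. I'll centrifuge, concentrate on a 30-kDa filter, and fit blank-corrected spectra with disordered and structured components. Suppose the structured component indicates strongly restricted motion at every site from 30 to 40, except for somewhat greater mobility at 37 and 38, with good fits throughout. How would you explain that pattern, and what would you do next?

Your line shapes respond mainly to nanosecond label motion, set by local contacts and overall tumbling. Large oligomers tumble slowly, but a disordered C-terminus would still give fairly sharp lines throughout, so size alone wouldn't produce your pattern. Monomer and any label released by F12's cysteine should mostly pass through the filter or appear in the mobile component.

Could single preparations create the pattern? Batches do vary, but that should mostly change the proportions of the two components. To alter your reading, it would have to change the structured line shape at just two adjacent sites, both glycines in a plausible turn, while sparing nine others. That is unlikely.

Replacing those glycines could itself loosen the structure locally. This might exaggerate their mobility, but wouldn't explain the restriction on both sides.

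I'd read this as a packed C-terminal core with a turn or flexible loop at Gly37–Gly38, compatible with a hairpin, although mobility alone doesn't establish one. Next, I'd dilute labelled peptide with unlabelled peptide before assembly, to separate spin–spin broadening from slow motion and reveal intermolecular contacts. Then I'd measure distances across the proposed turn using spin-diluted double labels, checking that the 37 and 38 variants form normally sized oligomers.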